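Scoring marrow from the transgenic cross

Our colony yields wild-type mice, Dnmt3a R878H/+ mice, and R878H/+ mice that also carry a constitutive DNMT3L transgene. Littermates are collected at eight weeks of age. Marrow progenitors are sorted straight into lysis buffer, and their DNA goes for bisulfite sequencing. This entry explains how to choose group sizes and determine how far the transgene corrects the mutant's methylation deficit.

Compare transgenic mutants directly with their nontransgenic mutant littermates, using the full mutant-to-wild-type gap as the scale. A raised baseline is expected when cells with residual DNMT3A spend a couple of weeks in cytokines, where they partly remethylate by themselves. These cells are lysed at sorting, so no culture adjustment applies.

1. Define hypomethylated regions from wild-type and nontransgenic mutant animals. Leaving out the transgenic group prevents its outcome from influencing the selection.

2. Average those regions within each mouse, because the animal is the independent unit. Call the wild-type group mean W and the nontransgenic mutant mean M.

3. Choose group sizes with a standard power calculation, using the smallest worthwhile share of W − M and the variation among mice. The whole gap is available for the transgene to close.

4. Spread genotypes across library batches, so that differences in bisulfite conversion cannot pass for a transgene effect.

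5. Report (transgenic − M)/(W − M) with a confidence interval. Since age and handling match, zero represents no correction and one represents wild-type methylation.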